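Anyone who has linked artificial vesicles with the protein complex HOPS would expect the same vesicles to serve for its cousin CORVET. From my reading, they don't. CORVET looks inert until the lipid PI3P reaches about a tenth of the total, and even then it needs a suitable background mixture, for reasons only partly understood.

I take from this that conditions inherited from an obliging subject can hide a real capacity in a more demanding one.

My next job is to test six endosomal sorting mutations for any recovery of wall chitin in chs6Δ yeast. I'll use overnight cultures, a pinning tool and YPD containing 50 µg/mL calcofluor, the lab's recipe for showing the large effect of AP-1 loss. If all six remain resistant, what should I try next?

My plates, too, owe their recipe to the easiest case. Below the level needed to trigger a response, a little activity and no activity look alike. AP-1 loss is my HOPS, and I could write off a mutation that restores only some chitin.

I'm tempted to add dye as one adds PI3P, but calcofluor has a complication of its own. At 100 µg/mL on YPD it can inhibit trafficking mutants with no chitin gain, presumably through their other defects.

I'll change the medium, then. Synthetic complete agar can expose partial suppression at 50 µg/mL, perhaps because cells make more chitin there. It needs a tenth volume of 0.7 M potassium phosphate, pH 7.0, before the dye goes in. I'll pilot for the lowest dose that distinguishes weakly restored chs6Δ apl6Δ from chs6Δ while sparing unrestored chs6Δ apl1Δ, then retest my six and assay their chitin.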